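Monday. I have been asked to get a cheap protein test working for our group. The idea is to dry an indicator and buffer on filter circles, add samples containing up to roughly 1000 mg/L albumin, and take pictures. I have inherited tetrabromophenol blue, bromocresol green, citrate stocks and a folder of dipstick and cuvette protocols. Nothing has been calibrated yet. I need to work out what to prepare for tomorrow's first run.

My numbers will come from albumin binding the dye and favouring its blue form, which takes red light out of the picture. What I need is a large change in red per mg/L. The folder's recipes aim for a yellow blank in their own formats, but my rewetted paper may not sit at the stock pH. Copying them could cost me a factor of two or three in slope.

I'll go up about a unit, then. That means pH 4 for tetrabromophenol blue, with 5–10 mM dye and 100–250 mM citrate dried separately. Bromocresol green gets pH 5, at 2.5 mM in 10 mM citrate.

Support for those values is thin, so tomorrow I'll bracket each by one unit, run triplicates and read red at 15 minutes. I'll compare slopes, straightness and detection limits (3.3 × intercept SD/|slope|), and tolerate greenish blanks.

Buffer strength comes afterwards. I mustn't add extra just to be safe, since it can flatten or bend the line. Our samples could overwhelm weak buffer, though, so I'll finish with matrix-versus-saline standards and spikes.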